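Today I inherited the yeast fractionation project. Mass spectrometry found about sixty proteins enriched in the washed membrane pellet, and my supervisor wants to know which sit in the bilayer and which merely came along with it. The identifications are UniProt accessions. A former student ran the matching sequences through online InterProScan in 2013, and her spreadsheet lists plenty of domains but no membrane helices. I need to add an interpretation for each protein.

Calling these soluble contaminants would assume that the helix predictor ran. Every query matched UniProt exactly, which is when the 2013 service could omit transmembrane results unannounced. Licensing was blamed, and altering one residue made the predictions reappear. I therefore have sixty open questions. I will feed the untouched sequences to standalone TMHMM, with SignalP alongside, and interpret the pellet from that output. Since support for this quirk is anecdotal, I will also compare edited and unedited copies of a known UniProt membrane protein before trusting any InterProScan rerun.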